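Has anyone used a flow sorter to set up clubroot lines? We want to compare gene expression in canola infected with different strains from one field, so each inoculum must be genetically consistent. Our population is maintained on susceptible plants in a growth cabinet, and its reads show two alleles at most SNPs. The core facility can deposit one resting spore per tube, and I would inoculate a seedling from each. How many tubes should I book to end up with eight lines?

The standard route is one spore per seedling, and its weakness is that the great majority never produce a gall. Sorting speeds up dispensing without fixing that.

Hand-pick about fifteen infected host cells instead. Each contains thousands of spores and usually establishes. Surprisingly, pooling one cell's spores costs little purity, as mixed calls typically all but vanish.

Take undecayed galls grown for five weeks at 20°C. Chop them and shake gently in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, unlit and at room temperature. Skip cells that leak or show dividing walls. Wash each keeper in successive drops until the water is visibly spore-free, then gently vortex with beads in 100 µL of water for about 12 minutes. Give that suspension to three six-day-old susceptible seedlings and wait five weeks.

Before any RNA work, sequence spore DNA from every line and the parent to 40× under matching filters. Re-isolate anything with more than about 1% of called SNPs mixed. The method comes from just one laboratory, so don't skip this.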